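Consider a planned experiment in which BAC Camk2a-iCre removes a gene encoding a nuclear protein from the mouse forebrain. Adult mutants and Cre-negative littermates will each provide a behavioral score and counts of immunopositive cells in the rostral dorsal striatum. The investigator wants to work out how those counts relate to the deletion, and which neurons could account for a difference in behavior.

Stain both genotypes for choline acetyltransferase (ChAT) together with the protein, and count each separately per square millimeter. The reason follows from how a cell enters the count.

A nucleus scores positive only if its cell is present and contains protein. Write the control density as D, of which D × f is cholinergic and D × (1 − f) is not. Assuming specificity for projection neurons would leave the first term untouched. In fact, this line recombines in a fraction r of cholinergic interneurons, near 0.8 and measurable in a reporter cross.

Once old protein clears, that term becomes D × f × (1 − r). If other expressing cells are spared, the sum is D × (1 − f × r), approximately, since loci recombine unequally. If spiny neurons also express the gene, their loss swamps the interneuron term, so score ChAT cells individually.

Cell death would also lower the sum, which is why ChAT needs its own count. If ChAT density holds while those cells lose protein, conclude that surviving interneurons carry the deletion, and test their behavioral role with a more selective manipulation.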